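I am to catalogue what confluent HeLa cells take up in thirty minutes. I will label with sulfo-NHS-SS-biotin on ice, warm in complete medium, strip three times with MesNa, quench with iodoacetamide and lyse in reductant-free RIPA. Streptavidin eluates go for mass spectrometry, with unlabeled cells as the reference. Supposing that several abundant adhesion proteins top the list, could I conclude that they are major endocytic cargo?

The obvious worry is that carried-over reductant will cleave the internal label at lysis, but the quench takes care of that. What bothers me is that "inside" here means whatever survives a removal step. When the pool being removed is much the larger, even a sliver of it can rival the pool I want.

My beads can't tell where a biotin was. If 2% of an adhesion protein enters and 2% of its surface label escapes MesNa, half its signal is background. It could top my list while barely moving, and unlabeled cells would never expose that.

So I couldn't conclude it yet, because leftover surface biotin can pass for uptake. Labs get mixed results, from under 0.1% to about 2% remaining in HeLa, and I need my own figure. I'll measure warmed and never-warmed stripped cells against an unstripped total. If the remainder matters, I'll mask it after the quench with 25–50 µg/mL free streptavidin for 30 minutes on cold, intact cells, checking that internal staining survives, and wash five times before lysis. A never-warmed dish will go through identical processing. I'll subtract its peak areas peptide by peptide and distrust any adhesion protein near that background.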